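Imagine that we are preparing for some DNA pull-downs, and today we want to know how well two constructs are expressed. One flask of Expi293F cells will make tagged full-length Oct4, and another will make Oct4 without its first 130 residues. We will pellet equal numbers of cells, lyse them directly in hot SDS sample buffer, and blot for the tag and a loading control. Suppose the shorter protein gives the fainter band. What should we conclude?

A hasty reader would blame degradation in the lysate and throw out a good measurement. This truncation does appear to vanish during hours of bead incubation in native Expi293F lysate, which is why we add MG-132 to those pull-downs. But look at how today's cells are opened. Hot SDS denatures their enzymes at once, and no incubation follows, so that loss has no chance to happen. We need no MG-132 here. Divide each tag signal by its loading control, and read a lower value as less of that protein in the cells.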